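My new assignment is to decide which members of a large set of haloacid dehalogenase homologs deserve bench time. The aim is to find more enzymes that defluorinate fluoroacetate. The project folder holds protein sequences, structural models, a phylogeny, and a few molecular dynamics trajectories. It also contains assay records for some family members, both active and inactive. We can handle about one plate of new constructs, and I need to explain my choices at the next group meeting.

What would actually predict activity? Fluorine is small, so a snug halide pocket sounds persuasive, but active and inactive homologs overlap in that measure. A threshold fitted to my few trajectories would give me false confidence. The phylogeny also mixes the two types. Even matching active sites can behave differently, because other regions, notably the C-terminus, contribute.

That makes the assay records the most valuable thing in the folder. I will align those proteins with the unknowns using structural information, preserve the termini, and turn each variable column into residue indicators. Then I will train a 1,000-tree random forest and sort the unknowns by their full-length probabilities.

To see whether it generalizes, I will leave out whole clusters, keeping mutants with their parents, and compare it against the closest assayed homolog. Should neither predict well, diversity will decide the plate. Otherwise, most wells go to varied sequences above roughly 0.8, with a few at or below 0.5.

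I should tell the group that support for these cutoffs is thin. Measuring fluoride from both ends of the ranking will be our own check.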